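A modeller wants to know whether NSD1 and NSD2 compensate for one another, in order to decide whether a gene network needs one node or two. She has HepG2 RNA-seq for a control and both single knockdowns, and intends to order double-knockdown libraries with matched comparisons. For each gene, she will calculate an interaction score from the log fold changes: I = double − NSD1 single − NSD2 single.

Each fold change combines enzyme loss, off-target effects and noise. With no NSD1 to lose, its single knockdown contributes no enzyme effect, and the double contributes only NSD2's effect, E. Hence I = E − 0 − E + artefacts, whatever their relationship elsewhere.

This probably applies in HepG2, where NSD1 mRNA is at most about 1% of TBP, notwithstanding published phenotypes. Before ordering libraries, she should calculate that ratio in her controls and check both enzymes in her stock by RT-qPCR and western against an expressing line. Unless a correctly sized NSD1 band disappears on knockdown, she needs cells expressing both.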